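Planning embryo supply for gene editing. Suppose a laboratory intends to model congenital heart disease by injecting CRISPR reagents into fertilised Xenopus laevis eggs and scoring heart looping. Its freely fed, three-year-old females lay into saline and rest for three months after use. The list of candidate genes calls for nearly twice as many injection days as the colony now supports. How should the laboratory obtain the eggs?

One ovulation does not exhaust a rested female. Giving 500 U hCG twice, a week apart, before the usual rest yields two similarly sized clutches, although the second brings a greater, temporary corticosterone surge. A smaller fraction of its eggs cleave, for reasons still unsettled, and effects on heart development are undetermined. The laboratory should therefore obtain ethical approval, induce twice and compare second clutches with those of rested females, using the same sperm and following uninjected siblings through heart looping. Where cleavage falls short, it should begin by inseminating about 50% more eggs.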